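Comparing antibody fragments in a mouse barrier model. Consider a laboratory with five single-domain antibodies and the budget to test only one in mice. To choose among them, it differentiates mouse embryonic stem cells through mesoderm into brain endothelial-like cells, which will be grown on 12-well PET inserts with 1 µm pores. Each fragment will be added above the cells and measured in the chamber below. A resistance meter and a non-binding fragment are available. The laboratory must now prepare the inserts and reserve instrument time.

The most important decision is the assay date. These cells tighten over about a week, so the two-day schedule common for human iPSC models inflates permeability and compresses differences between candidates. Reserve day 7 or 8.

Coat with 80 µg/mL collagen IV and 20 µg/mL fibronectin. Laminin-511, although native to brain vessels, supports only about half the resistance. Seed 1 × 10⁶ strained cells/cm² in mouse brain endothelial medium containing 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid. Below, use equal parts endothelial and astrocyte-conditioned media with bFGF, retinoic acid, 1.4 µM hydrocortisone and, at seeding, 10 µM Y-27632.

Renew the medium daily and record blank-subtracted resistance multiplied by area. Assay on the plateau, within days 5–10, selecting inserts of at least 300 Ω·cm². Use the non-binding fragment to verify that this cutoff suits smaller cargo. Divide accumulation rate by area and donor concentration to obtain Papp, then apply 1/Pe = 1/Papp − 1/Pblank.

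Because this schedule derives from one line, any new line needs its own resistance time course first.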